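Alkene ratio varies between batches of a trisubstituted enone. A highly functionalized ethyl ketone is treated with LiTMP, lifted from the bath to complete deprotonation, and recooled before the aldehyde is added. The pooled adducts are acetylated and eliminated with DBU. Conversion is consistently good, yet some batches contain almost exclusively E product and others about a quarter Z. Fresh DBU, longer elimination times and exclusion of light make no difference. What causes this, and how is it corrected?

The likeliest cause is the uncontrolled warming when the flask leaves the bath, since the temperature reached varies with scale and timing. With complex ethyl ketones and LiTMP, enolization above about −30 °C can give this much Z, and you cannot count on recooling or extra DBU to repair it. The mechanism is uncertain, but warming may change enolate geometry or aggregation and hence the mixture of aldol diastereomers, which then eliminate with different selectivities. A second possibility is that the aldolates equilibrate through retro-aldol reaction after incomplete recooling or a warm quench.

1. Replace the lift with a controlled bath and an internal probe. As a starting point, add 2 equivalents of LiTMP dropwise to the ketone in THF at −78 °C, stir for 30 minutes, warm only to −50 °C for 20 minutes, and recool to −78 °C. Quench an aliquot into CD3OD to check deprotonation, and adopt the coldest hold that completes it.
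2. Wait until the mixture is below −70 °C, then add precooled aldehyde slowly enough to keep it there. Fix the reaction time and quench cold, for example with acetic acid in THF.
3. Prepare the base identically each time, using clear, freshly titrated butyllithium and dry TMP. A shortage leaves free ketone that equilibrates the enolates, while variable lithium halide or alkoxide content can alter selectivity.
4. Confirm the cause by carrying small cold and warm enolizations through elimination and integrating the β-vinyl protons in the crude NMR, where E normally lies downfield. If the cold run gives clean E, you can keep pooling the adducts.

If Z persists, compare any retained crude aldol spectra from good and bad batches, then separate a little of the diastereomers and acetylate and eliminate each under identical conditions. Different E/Z ratios confirm that the outcome is set in the aldol step, so carry forward only the adducts that give E. The others may be recoverable through a syn elimination, such as with Burgess reagent, which is worth testing on a few milligrams.

If the separated diastereomers instead give the same alkene ratio, check E/Z before and after workup and chromatography. A change there points to acid or silica, so use a neutral workup and a short column deactivated with triethylamine.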